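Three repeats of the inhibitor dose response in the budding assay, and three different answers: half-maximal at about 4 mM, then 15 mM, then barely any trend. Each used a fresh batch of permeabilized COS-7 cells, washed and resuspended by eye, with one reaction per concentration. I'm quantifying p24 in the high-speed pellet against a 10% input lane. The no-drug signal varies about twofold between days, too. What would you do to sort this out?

My best bet is that the amount of membrane differs between days. Resuspending by eye could explain your twofold baseline, and with single reactions, one bad pellet can shift a whole curve.

Make one large batch of cells, check permeabilization with trypan blue (aim for over 90%), and set the concentration by protein assay or OD600. Freeze single-use aliquots in sorbitol buffer, confirming that they still bud. Stick to one lot of cytosol or coat, at a subsaturating dose, since excess can mask inhibition. At millimolar concentrations, also neutralize the inhibitor stock and match the salt across tubes.

Before repeating the curve, run six identical no-drug reactions, plus controls without coat and with dominant-negative Sar1. Scatter above about 20% points to pellet loss or blotting. High p24 in the negative controls means donor membrane carryover or fragmentation, which flattens the curve, so pipette gently, leave more supernatant behind after the medium-speed spin, and blot for calnexin. Load an input dilution series too, because a single 10% lane can't show that the signal is linear.

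Then run six concentrations in triplicate from one master mix on three days, subtracting background and normalizing to each day's no-drug control. If pellets remain erratic, compare just one high dose against control, with more replicates.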